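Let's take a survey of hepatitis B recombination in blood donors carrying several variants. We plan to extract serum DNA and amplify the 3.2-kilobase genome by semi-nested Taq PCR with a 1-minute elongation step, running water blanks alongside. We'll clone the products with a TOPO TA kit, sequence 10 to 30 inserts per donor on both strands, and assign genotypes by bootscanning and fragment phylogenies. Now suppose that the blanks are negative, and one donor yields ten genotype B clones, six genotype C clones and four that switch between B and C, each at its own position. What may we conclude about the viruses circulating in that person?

We first need to ask where a molecule that is part B and part C could have been made. It could have arisen in the donor's liver, but it could also have arisen in our tube. Taq is normally allowed roughly a minute per kilobase, and we have given it one minute for 3.2 kilobases, so many strands will be left unfinished. Genotypes B and C are roughly 90% identical, which means that an unfinished B strand can readily anneal to a C template in the next cycle and be completed as a hybrid. Two rounds of PCR provide many opportunities, especially in late cycles when products are abundant. Four chimeras among twenty clones is quite plausible under these conditions.

The breakpoints point the same way. A recombinant that had expanded in the donor would tend to give several clones with the same junction, whereas independent PCR accidents give scattered junctions, as we see here. Rare natural recombinants could also appear once each, but we cannot distinguish them from artefacts.

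Our checks do not help with this. Negative blanks argue against reagent contamination, but contain no templates to recombine. Sequencing both strands confirms what is in each plasmid, and bootscanning and phylogenies detect a mosaic equally well wherever it formed.

To find out, we would dilute the serum DNA to single templates before amplification, use a proofreading polymerase with ample extension time, and look for the same junctions in independent reactions. We would also run a mixture of pure B and C genomes through the original protocol to measure how often it creates chimeras.

For now, we may conclude that the donor carries both genotype B and genotype C. The four mosaics are probably PCR products, and they do not establish that recombinant viruses circulate in this person.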